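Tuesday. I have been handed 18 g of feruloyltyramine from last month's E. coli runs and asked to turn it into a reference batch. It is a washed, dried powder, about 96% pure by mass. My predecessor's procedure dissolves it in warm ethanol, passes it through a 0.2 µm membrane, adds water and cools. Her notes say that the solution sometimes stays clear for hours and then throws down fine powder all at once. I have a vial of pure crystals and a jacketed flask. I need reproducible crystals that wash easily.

The step that matters most is to seed the solution while it is only slightly supersaturated, then cool slowly. That gives the product a surface to grow on before it can crash out.

I did hesitate over this compound. When it precipitates in a live E. coli culture, seeding can leave a broth that clogs the coarse filter, so there I would let it nucleate unaided. But my material is already isolated, and it will crystallize from membrane-filtered ethanol and water. I have no culture to keep alive and no cells to pass through a cake. This is an ordinary recrystallization, and I will treat it as one.

1. I will use a small portion to find the temperature at which the last crystals dissolve in our solvent mixture, and how far it can cool before clouding.
2. I will dissolve the rest in warm ethanol, filter it, and add the prescribed water while keeping it warm enough to stay clear.
3. I will cool to a few degrees below saturation and add about 1% seed by product mass, slurried in a little saturated solution.
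4. I will stir gently for half an hour and check that the seeds persist. If they dissolve, I will cool a little further and seed again.
5. I will cool at roughly 5 to 10 °C per hour, then hold the slurry cold until the dissolved concentration stops falling.
6. I will vacuum-filter, wash with a little cold solvent mixture, and dry to constant mass.
7. I will check purity against a weighed standard and assay the mother liquor for losses.

The seed dose and cooling rate are starting values. If the microscope still shows mostly fines, I will lengthen the hold and slow the cooling on the next batch.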